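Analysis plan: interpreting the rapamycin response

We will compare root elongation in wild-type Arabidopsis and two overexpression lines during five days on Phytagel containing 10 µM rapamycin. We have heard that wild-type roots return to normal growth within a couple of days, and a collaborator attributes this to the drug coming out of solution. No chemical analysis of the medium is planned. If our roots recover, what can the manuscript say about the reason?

The manuscript will state recovery as an observation and offer precipitation as its probable explanation. Loss of inhibition after one or two days is established for wild type under these conditions, but root measurements cannot separate the candidate causes. If we see it, the discussion will read: "Inhibition was transient, probably owing to precipitation of rapamycin, although drug breakdown or seedling adaptation could also account for it."

The analysis is the same under all three explanations. All plates will contain 0.1% DMSO, and tips will be marked at transfer and every 24 hours. Each day's elongation on rapamycin will be divided by that genotype's elongation on solvent over the same day. A fall followed by a return towards 1 will show that the five-day total dilutes the response by including days of recovered growth.

We will use totals if inhibition persists in all genotypes. Otherwise, we will publish the time courses and check whether the initial dip is large and reproducible enough to distinguish them. If it is, we will try one common early interval and report differences as early responses.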